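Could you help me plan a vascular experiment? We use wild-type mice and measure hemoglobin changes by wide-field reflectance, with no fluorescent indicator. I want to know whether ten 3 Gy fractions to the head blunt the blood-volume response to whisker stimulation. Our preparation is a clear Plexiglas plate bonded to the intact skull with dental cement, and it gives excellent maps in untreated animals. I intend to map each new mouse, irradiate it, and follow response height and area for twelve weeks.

A quick before-and-after comparison could report vascular injury when the plate has simply become harder to see through. Such a course can degrade an implanted Plexiglas and cement window. Reflectance is vulnerable because the measured fractional response is aΔR/(aR₀ + B), where R₀ is resting reflectance, a is transmission and B is background light. Dimming alone cancels, but background shrinks the response and blur distorts its area. Sham plates receive no radiation, so stable sham maps would give false reassurance.

The essential change is to bond the plates after treatment and let untreated animals stand in for your initial maps.

1. Randomly divide mice of matching age between irradiation and anesthesia only.
2. Give your ten fractions on weekdays, before any surgery, and count from the final one.
3. Place plates in both groups about 7–14 days later, once the scalp is healthy and weight is adequate. Treat this as an untested scheduling suggestion.
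4. Let the animals heal, then train them under head restraint for a week.
5. Map everyone at about four, eight and twelve weeks, so that animals and plates are equally old in each comparison.
6. Hold illumination and exposure constant, and inspect raw reflectance and vessel edges at every session.
7. Compare response height and area between groups at each time point.

Collect resting data too, for spectra and networks. An equal reduction at all frequencies hints at an optical cause, whereas a selective reduction above the noise floor points toward physiology. Should you add a fluorescent indicator, also track its raw brightness and correct it for hemoglobin absorption.

There is little evidence on this problem, and its severity is unknown. Glass, smaller doses or a field that spares the plate might avoid it. If individual starting maps are essential, first confirm in living mice that irradiated plates remain optically equivalent to sham plates for all twelve weeks.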